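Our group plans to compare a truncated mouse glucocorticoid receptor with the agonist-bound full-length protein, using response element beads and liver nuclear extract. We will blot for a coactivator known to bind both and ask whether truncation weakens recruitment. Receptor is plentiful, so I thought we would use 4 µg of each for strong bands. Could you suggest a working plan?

Find out first whether 4 µg really gives strong bands. With the truncated androgen receptor ARv7 in HeLa extract, about fourfold more than the best input reduces coactivator recovery, and clearing unbound receptor beforehand does not prevent it. Its agonist-bound full-length counterpart tolerates more. Your receptor and extract are different, so treat this as a reason to check both proteins.

Take 0, 1, 4 and 16 µg of each through binding, liver extract incubation and every wash, with DNA and extract fixed. Probe for your coactivator and for remaining receptor, since DNA binding alone will not identify the best input. If 1 µg wins, keep going down, and if recovery is still climbing at 16 µg, go up. Verify any decline with another protein preparation.

Then compare the forms side by side in three independent pulldowns, reporting both absolute recovery and background-subtracted signal per retained receptor, and confirm differences in cells. Optimizing separately is workable, without being proven more accurate than equal loading. Use the smallest amount of each protein that gives its maximal recovery, even if the two amounts are far apart.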